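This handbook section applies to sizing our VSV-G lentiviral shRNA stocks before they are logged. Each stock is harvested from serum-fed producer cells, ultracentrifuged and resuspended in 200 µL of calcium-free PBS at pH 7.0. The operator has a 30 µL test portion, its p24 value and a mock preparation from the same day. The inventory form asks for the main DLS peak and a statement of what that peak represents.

1. Measure unfiltered vector, expecting roughly 400-500 nm. Serum-depleted virions self-associate, so assuming single particles would mislabel them as debris.
2. Add 10% serum to several dilutions, below pH 7.4. More serum per virion should shift the signal toward 60-100 nm.
3. Treat the mock likewise, because serum scatters in that range.
4. Filter a treated aliquot at 0.2 µm. Retained signal above the mock supports real dispersal.
5. Log "vector clusters" if these checks agree. The reference sizes reflect one laboratory's experience, so record ours under both conditions.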